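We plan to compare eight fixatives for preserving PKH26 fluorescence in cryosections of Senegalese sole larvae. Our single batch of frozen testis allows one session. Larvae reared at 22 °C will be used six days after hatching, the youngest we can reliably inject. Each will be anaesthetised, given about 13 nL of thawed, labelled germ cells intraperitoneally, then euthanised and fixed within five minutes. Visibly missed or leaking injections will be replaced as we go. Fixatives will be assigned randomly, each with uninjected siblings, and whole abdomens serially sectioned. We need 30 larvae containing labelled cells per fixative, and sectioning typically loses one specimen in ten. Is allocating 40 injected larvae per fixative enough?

I need 30 usable larvae from each 40, so I can afford ten losses per fixative. Sectioning should take about four, leaving 36. With independent losses, the standard deviation is about 1.9, and the chance of losing eleven or more is roughly 0.15% per group, or about 1% across all eight. The question is whether labelled cells or larvae disappear anywhere else.

Six-day larvae are fragile, and in a transplantation experiment I would expect deaths after injection and poor colonisation. Here they are fixed within five minutes, so neither survival nor engraftment is required. There is also no time for rejection or dilution of the dye by division. Thawing may kill some germ cells, but PKH26 sits in their membranes and does not need them to stay viable.

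Cells could miss the cavity or escape along the needle track. Visible failures are replaced, so those do not come out of the 40. Some could go unnoticed, but a partial leak still leaves labelled cells, and I only need them to be present. Complete, invisible failures would have to be fairly common to use up the six spare larvae. Supply looks reasonable too, since 320 injections of 13 nL total only about 4 µL before replacements and dead volume.

The cells will be loose in the cavity, but the body wall contains them during fixation and embedding, and serial sections of the whole abdomen make it unlikely that I would miss them all. Uninjected siblings show what gut or fixative autofluorescence looks like. A fixative might extract the dye and leave few positive larvae, but that is the result being measured, and random assignment keeps it from being confused with injection quality.

I see little risk of falling short for reasons unrelated to the fixatives themselves. Forty injected larvae per fixative is enough, and I would go ahead as planned.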